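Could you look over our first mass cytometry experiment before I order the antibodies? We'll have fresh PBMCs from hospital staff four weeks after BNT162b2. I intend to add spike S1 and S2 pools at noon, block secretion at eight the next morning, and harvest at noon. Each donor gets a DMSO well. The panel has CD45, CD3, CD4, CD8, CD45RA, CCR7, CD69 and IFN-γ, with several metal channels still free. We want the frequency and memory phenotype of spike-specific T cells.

The change that matters most is to harvest after eight hours. At that point only conventional T cells are making IFN-γ. With your 24-hour schedule, most positive cells will be bystanders, including mucosal-associated invariant T (MAIT), γδ T and NK cells. This happens in the culture, so it makes no difference whether you read metals or fluorophores.

Their response requires peptide recognition through classical MHC and IFN-γ receptor signalling. As it is peptide-dependent, your DMSO well cannot correct for it. Activated MAIT cells also pass a CD69 gate. CD3 will dispose of the NK cells, but the remaining bystanders can enter both your frequencies and your memory profiles.

I would run it this way:

1. Seed 10^6 fresh PBMCs per well in a 96-well U-bottom plate, with replicate wells if you need more events.
2. Add S1 and S2 pools at 1 μg/ml each. Match the DMSO in the controls, keeping it below 1% v/v.
3. After four hours, add brefeldin A to 5 μg/ml and monensin to 2 μM.
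4. Harvest at eight hours, stain for viability and surface markers, and fix. Complete your usual intracellular staining and DNA intercalation before acquisition.
5. Gate live CD3+ singlets, then CD4+ and CD8+ cells. Subtract each DMSO IFN-γ+ percentage from its peptide counterpart, and examine CD45RA and CCR7 on the responding cells.

If noon to noon is unavoidable, give three free channels to TCRγδ, Vα7.2 and CD161. Within CD3+ cells, remove TCRγδ+ events and then those that are both Vα7.2+ and CD161-high. Only then draw the CD4 and CD8 gates, treating the controls identically. This is workable, although it has not been shown to outperform ordinary gating.

Ask the clinic for early blood draws first, so that you can fix the same evening and order the panel as it stands.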